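Picture zebrafish nuclei sinking through a cushion of sucrose. We collect them because editing of an injected plasmid looks feeble in DNA from whole embryos. Copies stranded in the cytoplasm probably escape the editing enzyme, and get counted along with the edited ones.

Now picture a well of stained bacteria, with a band at the waterline and a film on the floor. Respiration without oxygen can thicken mainly the film. Dissolve both together, and a heavy band can mask that growth. In the well, and probably in the embryo, material that didn't respond has watered down material that did.

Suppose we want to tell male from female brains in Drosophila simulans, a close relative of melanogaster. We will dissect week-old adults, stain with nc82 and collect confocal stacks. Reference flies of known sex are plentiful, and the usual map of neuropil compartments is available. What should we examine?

That map invites us to treat each territory as uniform, which buries any change confined to a corner of it. A compartment would be our whole embryo or well, and a male-enlarged patch our nuclei or floor film. We might then declare the sexes alike outside their olfactory glomeruli.

In melanogaster, that is the wrong conclusion. Informed observers sex raw stacks almost without error using the protocerebral arch, ring, lateral junction and pars intercerebralis region. For simulans, this is only a promising lead. So compare known males and females at equal depths, looking first above the central complex for a thicker male arch, around the mushroom body peduncle for an expanded ring, and where the two meet. Then classify fresh, coded brains. If the cues transfer, errors should be rare, and you can use them on unknowns.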